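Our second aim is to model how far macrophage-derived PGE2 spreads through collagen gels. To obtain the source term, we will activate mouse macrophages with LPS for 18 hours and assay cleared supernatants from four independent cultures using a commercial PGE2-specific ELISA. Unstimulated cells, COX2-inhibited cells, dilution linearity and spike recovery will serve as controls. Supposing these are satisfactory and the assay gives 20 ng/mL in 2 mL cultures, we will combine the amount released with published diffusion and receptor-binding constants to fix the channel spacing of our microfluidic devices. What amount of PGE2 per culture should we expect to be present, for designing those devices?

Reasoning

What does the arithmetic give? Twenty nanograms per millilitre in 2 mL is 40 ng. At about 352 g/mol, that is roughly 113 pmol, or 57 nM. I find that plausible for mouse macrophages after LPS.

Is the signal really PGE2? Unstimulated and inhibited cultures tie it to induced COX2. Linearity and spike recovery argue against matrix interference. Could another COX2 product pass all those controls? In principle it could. The inhibitor removes PGD2 and thromboxane along with PGE2, and a cross-reacting lipid can dilute linearly and leave spike recovery intact.

Does that matter with a kit sold as specific? Nothing in these numbers can tell me. It has been found experimentally in activated macrophage supernatants that such an ELISA can read notably higher than LC-MS/MS, probably because it counts related products. The evidence is limited and other labs' results are mixed, so it needs checking in these cultures.

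What would settle it? Snap-freeze paired aliquots from the four cultures and assay one set by LC-MS/MS. Add about 2 to 3 ng of PGE2-d4 per mL before extraction, and use a separation that resolves PGE2 from its isomer PGD2. Then divide each ELISA value by its partner.

How would I read those ratios? Values near one would support both the kit and the 40 ng in this system. Values clearly above one would mean the ELISA inflates the source term, so the model would overstate how far PGE2 acts. That ratio wouldn't carry over to another stimulus or cell type, because the lipid mixture can change.

I would expect probably less than 40 ng per culture. Treat that as an upper estimate, and fix the channel spacing from the LC-MS/MS concentration multiplied by 2 mL.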